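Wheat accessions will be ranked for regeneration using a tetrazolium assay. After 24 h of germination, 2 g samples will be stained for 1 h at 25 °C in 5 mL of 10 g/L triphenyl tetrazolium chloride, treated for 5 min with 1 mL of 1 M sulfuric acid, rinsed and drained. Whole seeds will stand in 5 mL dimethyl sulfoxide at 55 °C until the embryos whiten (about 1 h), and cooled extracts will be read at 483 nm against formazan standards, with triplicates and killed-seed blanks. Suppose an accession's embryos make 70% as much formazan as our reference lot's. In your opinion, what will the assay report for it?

The reported value depends on whether extraction preserves the ratio of formazan between the two lots. The acid stops reduction at the same time in both, and rinsing removes most of the acid and unreacted tetrazolium, so little further colour should form in the solvent.

One possible concern is that heating destroys some formazan. Triphenyl formazan is sensitive to strong light and oxidants, but about an hour at 55 °C in dimethyl sulfoxide is mild treatment, and substantial breakdown is not expected. Any fractional loss shared by both lots would also cancel in the ratio. Only unequal loss matters: to move 70% down to 60%, the accession would have to lose about 14% more of its dye than the reference. Modest differences in time to whitening are very unlikely to cause that.

Incomplete extraction from whole seeds is the other candidate, since a more heavily stained reference might retain more dye and narrow the gap. However, the formazan lies mainly in the embryo, which is exposed after germination, and dimethyl sulfoxide penetrates tissue and dissolves the dye well. Extracting until the embryos whiten directly checks that little remains. Killed-seed blanks account for extracted seed pigment and non-enzymatic colour.

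The assay should therefore report about 70% of the reference lot's formazan for the same 2 g sample, within ordinary replicate scatter, provided the extracts are read within the standard range. The accession will correctly rank below the reference in reducing activity, and the extraction needs no change. The figure is relative activity and does not mean that 70% of the seeds will germinate.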